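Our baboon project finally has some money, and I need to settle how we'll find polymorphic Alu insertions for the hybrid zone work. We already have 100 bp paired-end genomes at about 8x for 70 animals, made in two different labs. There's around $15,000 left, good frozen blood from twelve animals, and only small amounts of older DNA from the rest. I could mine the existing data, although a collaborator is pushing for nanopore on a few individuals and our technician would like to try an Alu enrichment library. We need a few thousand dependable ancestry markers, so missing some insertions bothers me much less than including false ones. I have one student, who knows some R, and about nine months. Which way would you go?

I'd mine the existing genomes. Pooling evidence across 70 animals at 8x should find thousands of common insertions, and you can afford to discard doubtful ones.

Realign everything to one assembly, such as Panubis1, and run MELT jointly with a young baboon Alu consensus. Keep sites with split reads at both junctions, a target-site duplication, at least three carriers and no reference Alu within a fragment length. That last rule mainly guards against read-pair artefacts and costs many real sites, so narrow it if you need more markers and PCR confirms your split-read calls near reference copies. Also exclude the few sites within roughly 200 bp of a RepeatMasker 7SLRNA annotation, since Alu descends from 7SL RNA and those loci can mimic insertions. Drop sites whose missingness or frequency tracks the lab within a population, but don't filter on Hardy-Weinberg across the hybrid zone, since that removes informative markers.

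Your main weakness will be missed heterozygotes, so use genotype likelihoods, for example in NGSadmix. Choose ancestry markers using unadmixed animals, adding public genomes if needed, and check the results against SNP ancestry from the same BAMs.

I'd spend about $4,000 on PCR of 50 to 100 random loci in the twelve good samples, and $6,000 on nanopore at 20x or so for three or four of them, covering both parental ancestries, to measure errors. Reserve the rest for computing and bioinformatics help. Allow three months each for calling, validation and analysis.

Nanopore discovery followed by genotyping the short reads with Paragraph is the fallback if too few sites survive. Enrichment makes more sense for hundreds of additional animals, but here it would consume scarce DNA and your student's time.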